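A hasty reader would take an organoid's "cytosolic control" to be inactive. A light-driven enzyme making the messenger cAMP is expected to alter cell fate only when placed in cilia. Yet with prolonged illumination, the cytosolic version works too, possibly because sustained production overwhelms the separation between compartments.

An unresponsive receptor can be misread as well. P2Y1 has some spontaneous activity, and when heavily expressed it recruits its partner arrestin before any drug arrives. An effective stimulant then seems to do little or nothing.

In the receptor assay, and possibly in the organoid, an oversupply erases the contrast that the experiment was built to find.

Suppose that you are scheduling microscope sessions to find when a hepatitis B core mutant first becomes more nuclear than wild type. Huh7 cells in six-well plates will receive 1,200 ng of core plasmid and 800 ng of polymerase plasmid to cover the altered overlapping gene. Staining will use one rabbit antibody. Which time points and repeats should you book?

Dating the appearance of a contrast requires that nothing abundant is suppressing it.

| Case | Plentiful component | Contrast at risk |
|---|---|---|
| Organoid | cAMP | Cilium versus cytosol |
| Receptor assay | P2Y1 | Drug versus vehicle |
| Core imaging | Polymerase | Mutant versus wild type |

The direction has to be learned separately: added polymerase favours cytoplasmic core. You could therefore date the divergence too late, or miss it. Unlike the receptor case, the plasmid to cut encodes a helper, and not the protein under study.

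**Before booking:** Bring polymerase under one-fifth of the core plasmid's mass. Keeping 1,200 ng of core, start with 170 ng of polymerase and 630 ng of empty vector, alongside wells without helper.

**What to book:** Try 24, 36, 48 and 72 hours, in three independent experiments. Wild type can be nuclear early, so every time point needs its own, at equal dose with the same antibody, plus lysates to confirm comparable expression by Western blot.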